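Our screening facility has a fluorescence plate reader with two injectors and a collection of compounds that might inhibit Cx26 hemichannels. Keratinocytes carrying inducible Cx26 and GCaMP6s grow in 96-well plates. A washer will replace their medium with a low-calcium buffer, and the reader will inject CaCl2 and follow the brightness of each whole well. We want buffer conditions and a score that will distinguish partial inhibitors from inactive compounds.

A well's fluorescence sums the entire Ca2+ response of its cells. Injection produces a spike within 20 seconds, probably from entry before the channels shut, and then a wave that crests after 2–3 minutes. That wave may be amplification by internal stores, although this is untested.

Area is roughly height multiplied by duration, so the long wave supplies most of the integral and most of the room for detecting inhibition. Washing down to the lowest possible Ca2+ would favor opening, yet even 20 µM can remove the wave. Summing over a whole well cannot recover a response the cells no longer make. The procedure must therefore protect it.

1. Induce expression for about 24 hours, because uncontrolled expression of leaky channels kills cells.
2. Include uninduced wells, untreated wells, 100 µM flufenamic acid and, ideally, a selective blocker.
3. Hold confluent wells in 60 µM Ca2+ for 15 minutes at room temperature, staggering washes to keep the timing equal. Support for this concentration is limited, so first try values on either side and adopt the one giving the clearest gap between blocked and unblocked wells.
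4. Read once per second for 20 seconds to obtain F0. Inject Ca2+ to 2 mM and read for ten minutes. The wave needs a final level above roughly 0.5 mM.
5. Inject ionomycin to about 0.4 µM. Its peak should clearly exceed both earlier peaks, showing that they did not saturate the indicator. Use each well once.
6. Compute S = ∫(F − F0) dt / (ionomycin peak F − F0), from the Ca2+ injection until just before ionomycin.
7. Inspect untreated traces for both phases. If only the spike appears, check both Ca2+ concentrations before scoring the plate.

A smaller S suggests inhibition, though not necessarily in proportion. If a compound pushes fluorescence below baseline, S no longer represents Ca2+ load, so test that compound by dye uptake.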